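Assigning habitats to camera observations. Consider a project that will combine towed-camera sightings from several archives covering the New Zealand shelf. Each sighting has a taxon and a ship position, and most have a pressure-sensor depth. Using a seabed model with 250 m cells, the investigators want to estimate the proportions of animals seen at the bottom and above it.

Discarding sightings deeper than the model may reshape such a dataset. In pooled northern European occurrence records, around half of those with depths lie under their cell's seafloor, while a coarse contour check removes very few. Laboratories' results differ, and that proportion is not established for these camera archives. Therefore, randomly sample sightings with depths and count bottom dwellers and other taxa before and after cell filtering, allowing for sensor accuracy. Apply the contour check first and report its loss apart from the cell loss. Preserve failing sightings with flags, and calculate habitat proportions from the remainder.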